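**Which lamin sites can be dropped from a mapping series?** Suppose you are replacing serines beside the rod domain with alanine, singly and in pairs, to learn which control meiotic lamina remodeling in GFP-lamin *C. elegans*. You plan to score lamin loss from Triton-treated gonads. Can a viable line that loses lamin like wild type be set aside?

Check its unextracted gonads first. The Ser32/Ser403 double alanine mutant is viable and extracts much like wild type, yet lacks the usual decline in rim-to-interior lamin ratio at meiotic entry.

Take single confocal planes from about five gonads each of your line and identically tagged wild type. Working blind, subtract background and divide rim by interior intensity. For each gonad, divide the transition-zone mean by the mitotic mean. Confirm that wild type declines, then compare genotypes with gonads as replicates, using extraction to help grade severity. Keep any line with a smaller decline in the series as partially defective.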